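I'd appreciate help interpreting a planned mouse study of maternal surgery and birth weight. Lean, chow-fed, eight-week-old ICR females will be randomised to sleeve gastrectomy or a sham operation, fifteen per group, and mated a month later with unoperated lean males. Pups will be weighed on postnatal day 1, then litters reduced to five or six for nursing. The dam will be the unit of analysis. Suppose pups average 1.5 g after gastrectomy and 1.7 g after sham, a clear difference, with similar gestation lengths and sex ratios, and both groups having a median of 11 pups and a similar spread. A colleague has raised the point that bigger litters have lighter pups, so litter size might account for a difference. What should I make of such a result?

Your colleague is right that pups from larger litters tend to be lighter, and reducing litters after weighing does nothing to remove that effect. To explain your result, though, the gastrectomy dams would need to have substantially larger litters. At a rough estimate of 0.03 to 0.05 g less per additional pup, a 0.2 g gap would require about four to seven extra pups per litter. Your groups both have a median of 11 and a similar spread, so any remaining difference in mean litter size could account for only a small part of it. Including litter size as a covariate is reasonable and may improve precision, but I would expect the estimate to change very little.

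I would also consider that a day 1 weight includes some early feeding, so poorer milk supply after gastrectomy could contribute. To explain the whole gap, feeding would have to produce a difference of about 12% of body weight within the first day. That would suggest markedly poor nursing, which should be apparent from absent or small milk spots. Provided the pups are feeding and are weighed at a comparable time after delivery, a mainly prenatal difference is more likely. Similar gestation lengths and sex ratios also make earlier delivery or an excess of females poor explanations.

With randomisation, a sham control and the dam as the unit of analysis, I would take the result at face value. Sleeve gastrectomy before pregnancy lowers day 1 pup weight by about 0.2 g, or 12%, in lean ICR mice, most likely through reduced fetal growth, and litter size does not account for it. Reduced maternal intake, lower reserves or altered gut hormones could each be the route by which surgery has this effect. The conclusion applies to lean dams mated a month after surgery, and obese dams might respond differently.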